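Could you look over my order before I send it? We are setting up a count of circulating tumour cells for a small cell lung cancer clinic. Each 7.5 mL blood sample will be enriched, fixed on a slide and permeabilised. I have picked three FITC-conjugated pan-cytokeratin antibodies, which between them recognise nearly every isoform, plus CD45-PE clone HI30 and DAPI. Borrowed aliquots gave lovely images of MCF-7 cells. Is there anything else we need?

Small cell tumours often contain little cytokeratin, and recognising every isoform does not make a scarce protein bright. Your cocktail could miss about nine in ten such cells while staining MCF-7 beautifully.

Order unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3 instead. Apply them at 5 µg/mL for 30 minutes, wash, then add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes. Several secondaries bind each primary, multiplying the signal. Replace HI30, an IgG1 that the secondary would also bind, with the IgG2a clone 5B1. Check recovery using a weakly expressing line.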